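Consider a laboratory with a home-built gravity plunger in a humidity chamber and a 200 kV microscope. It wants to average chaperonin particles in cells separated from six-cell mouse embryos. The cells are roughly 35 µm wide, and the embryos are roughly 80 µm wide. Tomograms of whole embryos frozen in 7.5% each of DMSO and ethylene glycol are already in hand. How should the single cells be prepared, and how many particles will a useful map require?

Begin with heat flow. Conductive cooling time scales roughly with diameter squared, and (35/80)² is about 0.2. A lone blastomere therefore gives crystals less time to grow and needs less cryoprotectant.

Next, image contrast depends on the scattering difference between protein and solvent, which cryoprotectant shrinks. Above the vitrification threshold, extra additive costs alignment signal without changing the verdict of an ice check. The optimum is therefore the lowest reliable dose.

Scaling cannot supply that number. For 6/8-cell mouse blastomeres, the working value is 2.33% of each agent, about a third of the whole-embryo amount, and 1.75% is too little. A home-built plunger cools differently, so run the following preparation with final doses below, at and above 2.33%.

Dissolve the zona in acidic Tyrode's for about 10 seconds and wash five times in KSOM. Digest for up to 2 minutes at 37°C in PBS with 0.5% trypsin and 1 mM EDTA. After five brief washes in PBS with 4% BSA and 0.5 mM EDTA, dissociate there using a 50 µm pipette. Allow 3 minutes in KSOM with 1.75% of each cryoprotectant and 3 minutes at the final dose. Scatter the cells in 2–3 µL on glow-discharged 200-mesh gold R2/2 grids. Blot for about 6 seconds at 25°C and 95% humidity, aiming to reach the ethane within ten minutes of beginning dissociation. Retain the lowest dose that consistently vitrifies.

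Finally, signal power at resolution d decays as exp(−B/2d²), where B is the B-factor, while averaging N particles raises the signal-to-noise power ratio N-fold. Holding their product constant gives

1/d² = (2/B) ln N + constant.

Fit this line to particle subsets and extrapolate to your target. The improvement due solely to dose remains unmeasured, so compare doses on one microscope at matched thickness and defocus. Verify also that reaggregated cells make blastocysts and that the average matches your whole-embryo map.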